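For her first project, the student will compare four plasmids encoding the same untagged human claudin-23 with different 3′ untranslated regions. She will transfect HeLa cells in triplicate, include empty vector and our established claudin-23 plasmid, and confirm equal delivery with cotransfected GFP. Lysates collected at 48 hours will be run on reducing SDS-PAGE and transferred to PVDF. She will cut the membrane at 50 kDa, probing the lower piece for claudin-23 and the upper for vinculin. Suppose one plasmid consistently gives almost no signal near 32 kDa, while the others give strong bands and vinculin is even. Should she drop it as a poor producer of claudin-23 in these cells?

Let's work out how a plasmid could make plenty of claudin-23 and still leave that part of the blot nearly empty. It could fail to enter the cells, but GFP shows comparable delivery, and the result repeats. The lane could be underloaded, but vinculin is even. The antibody or transfer could fail, but the other constructs give strong bands at the expected size, with empty vector and the established plasmid there to identify them.

Next we have extraction and the gel. Claudins are membrane proteins that can remain in an insoluble pellet or form SDS-resistant oligomers and aggregates. Anything above 50 kDa would land on the piece probed only for vinculin, so we would never see it. That would matter if we were comparing different claudins or mutants. Here, every plasmid encodes the same polypeptide, in the same cells, processed the same way, and the strong bands show that it extracts and runs as a monomer under these conditions. Even if higher expression promoted aggregation, we would expect substantial monomer to remain beside the larger species.

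Could the untranslated region itself redirect the protein? Such regions can influence where a message is translated and which partners the new protein meets. But to explain this result, one would have to drive nearly all of the product into a form that resists lysis or reducing SDS, which is a stretch. Stop-codon readthrough is ordinarily far too inefficient to remove the normal band. Reduced message stability or translation is a much more ordinary consequence of changing a 3′ untranslated region. Those mechanisms, or even a defect in the construct, would all still make this plasmid a poor producer.

We run little risk of discarding a good producer on this evidence. She should drop it for claudin-23 expression in HeLa cells at 48 hours and continue with the others as planned.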